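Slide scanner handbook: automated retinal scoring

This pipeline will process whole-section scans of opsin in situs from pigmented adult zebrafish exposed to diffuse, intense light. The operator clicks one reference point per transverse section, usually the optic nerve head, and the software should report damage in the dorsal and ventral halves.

Set the reference point halfway along the retinal arc.

1. Trace from margin to margin and halve the length, because the nerve sits ventrally. In these fish, counts beside it show only dorsal rod loss, although the central rod lesion lies mostly ventral to the midpoint.
2. Segment each subtype's lesion separately, since patterns differ. For graded rod loss, require at least a 50% fall in rhodopsin signal.
3. Export each side's lesion length as a percentage of the half arc, so both sides share one scale.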